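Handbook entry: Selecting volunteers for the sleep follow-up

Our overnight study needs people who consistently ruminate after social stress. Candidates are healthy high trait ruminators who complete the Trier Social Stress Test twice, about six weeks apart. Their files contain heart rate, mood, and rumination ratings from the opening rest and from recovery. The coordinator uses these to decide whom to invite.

Ordinarily one would require two reliable rises over rest, but that could exclude nearly everyone. On repetition, roughly a third may even finish reliably lower.

1. Add a rumination rating immediately before stress, because earlier declines can conceal a rise.
2. Compare recovery with both baselines at each visit before excluding anyone, since finishing lower proves neither failure nor reversal.
3. Do not select on pulse, stress or mood, which can rise without rumination.
4. Pilot this rule, because the early decline is unconfirmed for repeat visits alone.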